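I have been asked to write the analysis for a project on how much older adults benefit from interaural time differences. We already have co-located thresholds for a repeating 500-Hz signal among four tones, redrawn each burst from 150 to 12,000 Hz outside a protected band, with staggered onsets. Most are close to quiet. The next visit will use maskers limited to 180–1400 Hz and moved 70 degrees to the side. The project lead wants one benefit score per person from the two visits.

I cannot subtract the new thresholds from the old ones, because narrowing the range changes the baseline. A density correction would add only about 4 dB. Yet packing sparse random tones into three octaves around the signal can stop it from standing out, raising co-located thresholds by roughly 20 dB. A real 20-dB spatial benefit could then appear to be zero.

I need co-located and separated runs for both ranges, interleaved in the same people. Each score will be co-located minus separated threshold within one range.

I will also measure quiet thresholds and an energetic reference, using the same count, level and timing with tones within a third of an octave of 500 Hz. That reference is my first estimate of the narrow co-located threshold. Until I have it, I will raise starting levels and limits by 20 dB, within safe output. That figure rests on thin evidence, so I will pilot it.

Finally, I will flag baselines near quiet, where a small benefit may just mean there was little masking to remove.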